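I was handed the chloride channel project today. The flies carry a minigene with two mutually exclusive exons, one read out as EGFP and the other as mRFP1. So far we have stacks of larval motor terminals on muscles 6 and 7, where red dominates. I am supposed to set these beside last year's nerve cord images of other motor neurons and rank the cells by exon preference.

I can't rank terminals against somata. Even with diffusible fluorophores, terminals may favor the dominant exon more, so I need matching compartments. That expectation rests on one gene, and I'll check ours.

I also need the color-reversed construct. Within each compartment, I'll take the geometric mean of the two constructs' dominant/minor intensity ratios to get the molar reporter ratio. Then I'll calculate log2(terminal ratio/soma ratio) per larva. If its sign survives the reversal, the shift tracks the exon, whereas a flipped sign points to color.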